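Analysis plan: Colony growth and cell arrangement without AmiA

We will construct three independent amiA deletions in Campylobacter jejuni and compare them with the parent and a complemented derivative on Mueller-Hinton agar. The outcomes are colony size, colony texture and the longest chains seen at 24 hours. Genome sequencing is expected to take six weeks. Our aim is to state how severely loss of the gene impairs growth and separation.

The customary schedule would keep the mutants going on plates and measure them once sequencing is back. That would understate the defects, because this mutant grows faster with restreaking and loses its longest chains by five passages, without a detectable suppressor. Although the evidence is visual, uncounted and from one strain, it determines our schedule. We will log every transfer, score each isolate as soon as it is recovered, and score it again five passages later on plates of equal age. The earliest scores will be the primary severity estimate, with the descendants' scores tabulated alongside.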